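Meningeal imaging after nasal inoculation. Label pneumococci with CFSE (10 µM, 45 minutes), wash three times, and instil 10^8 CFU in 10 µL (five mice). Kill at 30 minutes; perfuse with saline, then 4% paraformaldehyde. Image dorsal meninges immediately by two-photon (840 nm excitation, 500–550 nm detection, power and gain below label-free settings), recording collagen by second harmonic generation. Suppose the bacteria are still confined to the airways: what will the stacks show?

Let's follow one pneumococcus. During the 45 minutes of labelling, CFSE enters, loses its acetate groups to esterases and becomes covalently attached to proteins. Three washes remove most of the unbound dye. The cell then spends 30 minutes in airway mucus, time for about one division at most, so it stays bright. By our assumption it is still there at death, and saline and fixative travelling through the blood vessels give it no plausible route to the dorsal meninges.

Could its label travel without it? Some cells will leak dye or autolyse while waiting or after instillation, and small molecules can pass from the nose towards the meninges. To mislead us, though, that material would have to arrive in quantity and gather into bright, micron-sized objects. We have only a small released fraction, much of it bound to protein, which is then diluted and cleared by mucus and tissue fluid. At worst we would expect a faint haze.

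We should also ask what glows there already. Meningeal macrophages contain autofluorescent granules, some of bacterial size, and flavins and lipofuscin can emit at 500–550 nm under 840 nm excitation. Those granules would need to rival a heavily labelled coccus in brightness. However, we are using less power and gain than label-free imaging needs, and two-photon signal falls with the square of power. Immediate imaging also limits the fluorescence that builds up after fixation. An occasional dim speck is possible, but a convincing population of bright diplococci is unlikely.

So we expect the stacks to show the meningeal collagen network in the second harmonic channel, at 420 nm, with an essentially dark green channel and no convincing labelled bacteria. The collagen confirms that we are focused on the tissue, and its signal lies well outside the green detection band.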